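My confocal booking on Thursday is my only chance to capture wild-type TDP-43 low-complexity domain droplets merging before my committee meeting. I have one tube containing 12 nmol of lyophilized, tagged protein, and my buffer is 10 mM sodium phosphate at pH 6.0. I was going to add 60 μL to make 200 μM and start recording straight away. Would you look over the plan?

Most people would make it concentrated too, expecting more material to give bigger droplets and more collisions. With this domain, 200 μM can instead leave tiny, arrested droplets. It can even look clearer than 100 μM, tempting you to think it has barely phase separated.

Dissolve your 12 nmol in 300 μL, giving 40 μM. That is the best single bet for merging droplets a few micrometers wide. Expect fewer events at half that concentration, and mostly sticking by 100 μM.

Confirm that the pH is still 6.0, as the powder may contain acid. Note the mixing time, image promptly, and check that touching pairs round into one sphere. Monitor a spare portion with thioflavin T so you know you recorded before fluorescence took off.

If you have already made the strong solution, dilute it fivefold with your phosphate buffer and allow several minutes before writing it off. It may get cloudier partway down.

The 40 μM figure is a rough guide from one construct, so reserve enough to try a twofold dilution if your pairs only adhere.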